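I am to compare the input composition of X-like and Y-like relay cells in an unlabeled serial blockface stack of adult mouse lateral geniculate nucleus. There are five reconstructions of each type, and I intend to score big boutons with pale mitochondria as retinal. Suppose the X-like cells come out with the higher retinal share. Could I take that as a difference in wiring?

Appearance alone won't justify that. Interneuron dendritic terminals overlap retinal boutons in volume, and some have pale mitochondria, which matters most for whichever cells have more triads. I'll follow each pale or ambiguous bouton through its sections, looking for incoming synapses with parallel membranes and docked presynaptic vesicles in at least two adjacent sections. Other labs' results are mixed, so I'll check how many receive synapses on each cell type. Those leave the retinal count, clipped boutons without visible input stay unresolved, and I'll compare the remainder as putatively retinal.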